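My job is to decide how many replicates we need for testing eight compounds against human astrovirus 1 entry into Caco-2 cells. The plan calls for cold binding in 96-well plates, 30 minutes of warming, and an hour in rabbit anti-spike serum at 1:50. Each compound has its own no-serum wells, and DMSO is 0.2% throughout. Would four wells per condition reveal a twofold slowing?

Solvent effects come to mind first, but matched DMSO takes care of that comparison.

What I haven't justified is how much signal survives a stop imposed at one fixed time. Resistance to a stopping reagent develops on a schedule that depends on the reagent too. If I stop before much has developed, I'll be comparing small, noisy counts. With serum at 30 minutes, my vehicle wells could be nearly bare, and I'd discard useful compounds as inactive.

Thirty sounds generous beside a genome release half-time of about 43 minutes. Yet this virus reaches half-escape later than that: around an hour with a monoclonal, and two hours with polyclonal serum. Perhaps concentrated antibody delays detectable infection, though that hasn't been tested.

So the replicate number must wait for a vehicle-only curve, which costs no compound. I'll fix the serum conditions, including temperature, and sample at 0, 30, 60, 120, 180 and 240 minutes, going longer if counts keep climbing. Zero should be almost blank. I'll adopt the time when serum wells reach half the no-serum count, and use the scatter there to judge whether four wells suffice.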